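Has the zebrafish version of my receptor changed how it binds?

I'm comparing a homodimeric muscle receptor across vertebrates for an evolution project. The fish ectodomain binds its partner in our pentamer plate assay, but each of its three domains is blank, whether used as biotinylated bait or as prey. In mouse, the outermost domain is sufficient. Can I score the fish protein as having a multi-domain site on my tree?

That could turn an assay failure into an evolutionary event. Domains taken from homodimers can be blank both ways on plates and still bind normally by surface plasmon resonance. How commonly is unknown, so test yours before designing new constructs.

Put all three baits, the fish ectodomain and a tag-only control on streptavidin sensor surfaces in matching molar amounts. Flow freshly gel-filtered monomeric partner at a tenth to ten times the ectodomain's KD, then compare reference-subtracted binding curves. If one domain saturates specifically with similar affinity, score it as the main site. Until then, leave that character unknown.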